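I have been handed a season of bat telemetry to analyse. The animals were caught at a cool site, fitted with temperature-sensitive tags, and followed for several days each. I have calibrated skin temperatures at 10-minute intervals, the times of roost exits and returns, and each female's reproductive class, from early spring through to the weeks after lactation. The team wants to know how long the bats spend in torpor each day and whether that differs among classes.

Everything will hang on what I call normal temperature. I am tempted to take the reading just before emergence, but in a cool climate a bat can leave without its skin ever registering warm. The mode is no safer, since days of cold could make a torpid temperature the commonest one. Both would set the bar too low and lose torpor, especially in early-spring and post-lactating females. That would distort the very comparison I have been asked for.

I need the warm readings wherever they fall. I will therefore pool each bat's valid data over its entire tracking period and use its 80th percentile minus 3°C as the cutoff.

That assumes the bat was warm for more than roughly a fifth of its record, so before scoring anything I will plot both lines on each trace and lay the cutoffs out by class. If I see a cutoff in the twenties, or hours of cold passing as normal, I will flag that bat as a failure of the rule.

The rest is bookkeeping. A bout needs at least two readings in a row under the cutoff. My day runs from final return to next emergence, or midnight to midnight when a bat skips the night's flight. I will discard days with more than an hour missing, then total the bout minutes and take the lowest temperature for each remaining day.

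Flagged bats stay in, with their durations given as lower bounds. I will redo the analysis without them, then with a higher percentile and other margins, and see whether the daily minima rank the classes the same way. A bat that never reads warm is beyond any percentile.

I should say in the write-up that these safeguards are untested and the rule has no physiological validation. To be firmer, I would need core temperature or metabolic rate recorded alongside skin temperature.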